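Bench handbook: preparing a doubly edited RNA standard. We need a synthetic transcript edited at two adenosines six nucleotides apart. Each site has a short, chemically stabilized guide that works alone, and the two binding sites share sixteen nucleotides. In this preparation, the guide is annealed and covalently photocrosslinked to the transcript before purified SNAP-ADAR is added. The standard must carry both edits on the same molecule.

1. Check whether the guide can leave. In cells, short SNAP-ADAR guides appear to edit and depart, so redesigning them merely because they overlap can waste effort. Here, the crosslink holds the first guide on the shared bases and excludes the second.
2. Design one guide spanning both adenosines, as you normally would for competing footprints. Adding the existing guides in turn would not free the site.
3. Anneal, crosslink and edit as usual.
4. Verify editing at both positions, because the new guide has not been validated.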